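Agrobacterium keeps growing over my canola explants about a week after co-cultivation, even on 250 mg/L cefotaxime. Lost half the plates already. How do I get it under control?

I'd switch to Timentin at 300 mg/L, since 250 mg/L cefotaxime is often too little and higher doses can hurt Brassica regeneration. Carbenicillin at 500 mg/L also works, unless your strain is resistant, as AGL1 is. Add fresh stock to medium cooled to about 55°C and use plates within two weeks.

Next, reduce the bacterial load. Dilute the inoculum to an OD600 of about 0.1 to 0.2, blot the explants well, and co-cultivate for just two days at 22°C. For cotyledons, dip only the cut petiole. Afterwards, rinse in sterile water, wash for ten minutes in 500 mg/L Timentin and blot dry. Use plates free of condensation, transfer after a week, then every two weeks.

To tell the causes apart, streak your strain onto a current plate and a freshly made one. Growth only on the old plate means degraded antibiotic, and growth on both means an inadequate drug or a resistant contaminant, so restart from your glycerol stock too. No growth points to excess carryover.

Today, wash the clean-looking survivors and space them out on 400 to 500 mg/L Timentin. Discard slimy explants, which rarely recover, and keep the antibiotic in through rooting.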